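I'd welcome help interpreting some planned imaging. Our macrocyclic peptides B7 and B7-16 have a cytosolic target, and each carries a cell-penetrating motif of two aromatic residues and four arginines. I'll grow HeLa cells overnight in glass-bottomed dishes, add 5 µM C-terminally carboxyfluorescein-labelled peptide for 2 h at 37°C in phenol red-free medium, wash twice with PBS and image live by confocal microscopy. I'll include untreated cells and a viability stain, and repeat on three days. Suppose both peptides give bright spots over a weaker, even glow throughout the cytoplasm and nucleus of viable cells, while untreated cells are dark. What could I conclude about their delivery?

You could conclude that both peptides enter cells and that a portion reaches the cytosol, with some remaining in endosomes or lysosomes. Trapped peptide can make cells look loaded, but it accounts for the spots. It would not produce an even glow extending through the nucleus in a confocal section, because vesicles are excluded from the nucleus, whereas small cytosolic peptides diffuse readily through its pores. Live imaging avoids redistribution by fixation, the viability stain argues against leaky membranes, and dark untreated cells exclude autofluorescence. Since acidic compartments dim fluorescein, the spot-to-glow ratio won't give a percentage escape, but the pattern supports delivery to the compartment containing your target.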